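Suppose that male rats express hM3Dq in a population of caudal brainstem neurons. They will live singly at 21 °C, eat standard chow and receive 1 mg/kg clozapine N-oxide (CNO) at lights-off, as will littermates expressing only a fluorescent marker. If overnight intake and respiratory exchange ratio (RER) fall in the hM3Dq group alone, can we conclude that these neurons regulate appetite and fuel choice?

Off-target drug action is the familiar objection, but the marker-only littermates receive the same injection and would reveal it.

The harder problem is that a function is being assigned from one strength of stimulation. Driving a circuit harder can change the kind of response as well as its size. If the whole animal slows down, many measurements fall together, and whichever ones the experimenter happens to record look like the circuit's special business.

Here the CNO dose sets the drive, and only intake and RER are being considered. An animal with suppressed metabolism eats little and leans on fat, so both effects could be overstated. The littermates cannot help, because such suppression would come from the targeted neurons themselves.

In mice, a routine 1 mg/kg can drive certain brainstem neurons hard enough to lower temperature and energy expenditure, probably through a torpor-like state, whereas about 0.03 mg/kg reduces intake and RER without detectably lowering either. For rats this is a suspicion that needs its own test. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Take body temperature before dosing and at 2 and 24 hours, and examine expenditure hour by hour. Until then, report the reductions with their dose, stating that general suppression was not excluded. Claim control of appetite and fuel choice only from the lowest effective dose that spares both temperature and expenditure.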